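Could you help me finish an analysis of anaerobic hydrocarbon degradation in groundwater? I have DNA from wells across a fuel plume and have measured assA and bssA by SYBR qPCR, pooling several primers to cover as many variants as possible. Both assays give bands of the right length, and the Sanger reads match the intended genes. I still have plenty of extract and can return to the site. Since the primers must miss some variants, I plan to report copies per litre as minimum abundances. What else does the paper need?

Please drop the word "minimum", because your counts may be too high. Broad primers can amplify unrelated genes, and SYBR responds to any double-stranded product. A gel cannot separate fragments of similar length, while a Sanger trace can conceal many individually rare sequences. Both checks can pass even when most distinct sequences cannot be identified as target. The first two steps below matter most.

1. Collect uncontaminated groundwater from the same site and process it identically. It can give a substantial apparent count, and plume values near that background should not be called enrichment.
2. Deep-sequence products from high, low, and background wells. Put adapters on every primer in the pool and retain the qPCR proportions.
3. Merge and quality-filter the reads, cluster at about 97% identity, and search a general nucleotide database, which can reveal unrelated genes.
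4. Initially require 70% identity and coverage against a known target. Read the annotations, since strong hits can be to other genes. Place candidates in a tree with verified references and pyruvate formate lyase as an outgroup.
5. Label clusters as target, off-target, or unresolved. For each sample, calculate f = target reads / total quality-filtered reads, first excluding and then including unresolved reads as target.
6. Multiply apparent copies by each f and see whether plume wells still exceed the similarly adjusted background. This is only a sensitivity check, because purification and reamplification shift proportions. If the contrast disappears or f is low, redesign the primers around confirmed local sequences and retest.

If sequencing is impossible, report apparent copies and say that non-specific amplification may have inflated them. They are not strict upper bounds either, given extraction losses and missed variants.

Finally, genes indicate potential, so measure alkylsuccinates and benzylsuccinates to support a degradation claim. Genes and metabolites do not always occur together, and failing to find either does not rule degradation out.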